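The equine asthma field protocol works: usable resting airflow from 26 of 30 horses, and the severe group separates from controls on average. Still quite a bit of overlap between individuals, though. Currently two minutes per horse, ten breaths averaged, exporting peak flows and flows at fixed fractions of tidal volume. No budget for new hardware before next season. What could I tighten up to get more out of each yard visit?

I'd put the effort into analysing breath shape first, since you can test that on the 26 recordings you already have. Absolute flows vary with size and arousal, so try ratios: peak expiratory to peak inspiratory flow, expiratory to inspiratory time, and the fraction of expired time and volume at which peak flow occurs. Healthy resting horses often breathe biphasically, while severe asthma tends to give an early expiratory peak followed by low flow. Averaging traces can blur this, so measure each breath and take medians. Keep breath-to-breath variability too, as obstructed horses often breathe more uniformly.

At the yard, allow a couple of minutes to settle in the mask, then record for four or five, aiming for thirty clean breaths. Keep horses unsedated, with the head at a consistent, natural height, and at least an hour clear of exercise. Check calibration at each yard, zero before each horse, and inspect the trace before moving on. Inspired and expired volumes differing by more than about 10% should prompt a seal check. Review why the four recordings failed, as one simple fix might prevent most such losses.

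Repeat eight to ten horses after refitting the mask. If repeats disagree, work on fit and settling. If they agree and the groups still overlap, longer recordings won't help much. Note weight, clinical score, forage, bedding and recent treatment, because severe horses in remission can look normal at rest.

If overlap persists, use each horse as its own control. With the attending vet, record before and about fifteen minutes after inhaled salbutamol, including some controls and checking competition withdrawal times. Recording before and after several weeks of dust reduction is better for following management effects.

Choose two or three indices now and test them unchanged next season, since a sample this small will flatter whichever performs best. Expect resting airflow to remain weak for mild asthma, where lavage cytology is more useful.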